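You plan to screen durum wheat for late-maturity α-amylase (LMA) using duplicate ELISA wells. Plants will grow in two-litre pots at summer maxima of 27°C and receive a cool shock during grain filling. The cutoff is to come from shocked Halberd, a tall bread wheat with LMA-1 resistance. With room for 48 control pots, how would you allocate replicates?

Model answer: The allocation assumes that an altered gene guarantees a silent reference. Alterations often leave some capacity to respond, and replication then just measures a false zero more precisely. A mouse Sema6a gene trap, for example, misses defects that full deletion reveals, probably because the interrupted gene still partly works.

Halberd's mechanism is uncertain, but it can express LMA when shocked after warm growth. However many pots it received, susceptible durums might pass. Laboratories disagree about this effect, so its importance in a durum screen must be checked.

I would base the cutoff on Hartog and Janz, which usually remain low after shock. Those two, Halberd, and three susceptible controls covering tall and semi-dwarf types would each get four shocked and four unshocked pots. Halberd would only indicate induction severity. In every run, I would calculate the cutoff from shocked Hartog and Janz only after confirming that they stayed near their unshocked values and clearly below the shocked susceptibles.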